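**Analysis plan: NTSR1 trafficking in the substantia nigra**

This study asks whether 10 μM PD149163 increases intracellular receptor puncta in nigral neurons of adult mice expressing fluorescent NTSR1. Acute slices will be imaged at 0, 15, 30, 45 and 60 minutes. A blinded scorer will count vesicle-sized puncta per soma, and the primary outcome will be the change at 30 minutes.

The usual starting point would be to subtract baseline counts from conventionally recovered slices. However, peptide released by slicing probably internalizes receptors beforehand, shrinking the response in a way subtraction cannot repair. Our primary analysis will therefore use slices recovered and held in 1 μM SR48692, with this reversible antagonist withdrawn only at imaging. Each slice's change will be calculated from its own drug-free baseline. Residual antagonist is acceptable because 10 μM agonist still drives internalization. As the advantage remains unmeasured, a pilot will also include slices without pretreatment.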